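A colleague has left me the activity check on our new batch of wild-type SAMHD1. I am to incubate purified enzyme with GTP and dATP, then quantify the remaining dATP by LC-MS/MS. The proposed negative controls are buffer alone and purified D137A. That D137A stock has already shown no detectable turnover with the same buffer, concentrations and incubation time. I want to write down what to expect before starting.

Is D137A a sound negative here? I would hesitate if I were overexpressing it in cells, where this allosteric mutant can partly deplete dNTPs, although reports are mixed. That experiment would need a catalytic mutant as its null.

My reactions, however, contain purified protein under the very conditions in which this stock was inactive. I am making no leap from tube to cell. I will keep D137A, check that it tracks the buffer blank, and calculate the new batch's activity from blank-corrected dATP loss over the linear range.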